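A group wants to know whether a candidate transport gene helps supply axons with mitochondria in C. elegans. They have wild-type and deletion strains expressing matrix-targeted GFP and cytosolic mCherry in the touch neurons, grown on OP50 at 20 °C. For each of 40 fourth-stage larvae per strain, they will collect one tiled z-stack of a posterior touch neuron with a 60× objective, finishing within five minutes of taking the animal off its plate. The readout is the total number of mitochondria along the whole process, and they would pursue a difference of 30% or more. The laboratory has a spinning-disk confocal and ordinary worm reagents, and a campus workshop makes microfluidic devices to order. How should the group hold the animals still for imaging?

The simple choice is an anesthetic on an agarose pad, and the main argument for a microfluidic device is that anesthetics can suppress axonal transport. You are studying a transport gene, but your readout is a population of mitochondria built up over roughly two days, so what matters is how much that can change in five minutes.

Taking a typical count of about 20 mitochondria per process, a 30% difference is about six. Net accumulation over development is then on the order of one every hour or two, and most are stationary at any moment. That average hides traffic in both directions, but to shift the count by six, the drug would have to create a net gain or loss of more than one per minute. Stalling transport leaves mitochondria where they are, and because you count the whole process, redistribution within it does not matter. Even greater drug sensitivity in the deletion strain is unlikely to close that gap.

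Fission could raise the count faster, since it needs no delivery. That is a reason to pass over sodium azide, which poisons respiration and can fragment mitochondria. Levamisole acts on nicotinic receptors to contract muscle, and a few minutes at a modest dose is unlikely to split a third of these small, widely spaced neuronal mitochondria. Matrix GFP also stays in place if membrane potential dips, so they should not disappear from view.

Movement of the worm is the more immediate source of error, because a twitch between tiles can duplicate or omit a stretch of axon. Paralysis deals with that well, and mCherry lets you follow the process across the joins. A custom device would add fabrication and loading effort for 80 animals to preserve motility that you are not measuring.

I am confident that the ordinary method is right here. Mount both strains in about 5 mM levamisole in M9 on agarose pads under a coverslip, and image within your five minutes.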